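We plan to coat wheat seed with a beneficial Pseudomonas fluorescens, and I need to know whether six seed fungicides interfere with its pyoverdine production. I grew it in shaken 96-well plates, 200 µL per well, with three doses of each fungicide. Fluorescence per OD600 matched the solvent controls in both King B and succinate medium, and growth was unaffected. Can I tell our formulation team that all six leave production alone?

So far, you can tell them that only about microplate cultures. Pyoverdine output depends partly on aeration, and both your media sat in wells that may have been oxygen-limited. Controls that are already held back can conceal an inhibitor. The evidence for this is narrow and comes from P. aeruginosa, so check it directly in your strain.

1. Put 5 mL of inoculated succinate medium in each 50 mL Erlenmeyer flask and shake at about 180 rpm. Keep to that shallow fill.
2. Test all six fungicides at your top dose, since the screen offers no way to choose among them.
3. Run plates with the same inoculum, medium, solvent and temperature. Each format needs its own solvent controls and three or more biological replicates.
4. At comparable growth phases, measure fluorescence, subtract fungicide-only blanks and divide by OD600.
5. Within each format, divide treated by control values and calculate confidence intervals.

If both intervals rule out a change that would matter to your team, report that with the conditions. If only the flasks respond, send both results and follow up with a flask dose series.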